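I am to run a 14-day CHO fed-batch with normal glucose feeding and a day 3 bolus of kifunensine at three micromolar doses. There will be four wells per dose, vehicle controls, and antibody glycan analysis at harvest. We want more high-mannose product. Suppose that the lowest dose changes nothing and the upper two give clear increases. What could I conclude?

A null from a small bolus over full glucose gives me pause. Galactose or fucose can look inactive that way and yet work as a large fraction of the sugar feed, perhaps because they are otherwise swamped. Labs disagree about this, so with either sugar I would check by replacement.

That explanation, however, concerns raw material that cells consume in bulk. Kifunensine inhibits mannosidase I. It acts by binding an enzyme, without having to supply any of the cell's sugar, and boluses are an accepted way to give such inhibitors.

I can therefore read this as an ordinary dose response. I would report no detectable effect at the lowest dose on this schedule, and carry forward the lower effective bolus if it meets our glycan target at acceptable titer.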